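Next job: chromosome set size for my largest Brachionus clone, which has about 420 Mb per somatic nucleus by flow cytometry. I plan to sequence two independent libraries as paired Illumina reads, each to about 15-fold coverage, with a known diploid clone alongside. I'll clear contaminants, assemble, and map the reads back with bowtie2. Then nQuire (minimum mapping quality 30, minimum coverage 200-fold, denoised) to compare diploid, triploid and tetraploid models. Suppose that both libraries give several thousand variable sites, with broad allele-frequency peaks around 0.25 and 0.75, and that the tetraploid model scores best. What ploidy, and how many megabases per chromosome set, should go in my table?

Consider what a piece of your rotifer's DNA must do to reach nQuire. An ordinary single-copy locus collects about 15 reads per library, or 30 pooled, and is then discarded by your 200-fold minimum. Even if your coverage was calculated against the full 420 Mb, a tetraploid locus would collect only about 60 reads per library. The surviving sites will therefore be almost entirely repeats whose many copies have collapsed onto one assembled sequence.

Those reads can pass the mapping-quality filter because the assembly offers them only one home. Their apparent alleles are differences among repeat copies, so a variant carried by a quarter of the copies gives 0.25 or 0.75 regardless of ploidy. Such skewed frequencies readily favour the tetraploid model, and this problem affects essentially your whole dataset. Denoising cannot restore the discarded loci, and both libraries will reproduce the same repeats. The diploid control might expose the artefact, but a diploid result would not clear it, because its repeat content may differ.

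For now, enter 420 Mb per somatic nucleus, with ploidy and chromosome set size undetermined. This result does not support tetraploidy and 105 Mb. If you need a working figure, use about 210 Mb, explicitly labelled as assuming diploidy. To settle it, sequence to roughly 50-fold or more, mask repeats, and rerun nQuire on sites near the single-copy depth, with an upper coverage limit. A peak at 0.5 alone would support diploidy, while persistent peaks at 0.25 and 0.75 would support tetraploidy, ideally confirmed by chromosome counts.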